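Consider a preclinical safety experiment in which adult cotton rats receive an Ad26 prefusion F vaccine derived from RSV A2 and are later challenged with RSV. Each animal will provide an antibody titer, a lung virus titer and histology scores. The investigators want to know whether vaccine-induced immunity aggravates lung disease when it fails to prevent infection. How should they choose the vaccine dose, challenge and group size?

Start with how an animal enters the most informative category. It must seroconvert, with probability s, and then have culturable lung virus despite its antibodies, with probability b. A group of N animals supplies about N × s × b such cases.

With A2 challenge, b is close to zero even at low vaccine doses. Reducing the dose further lowers s, so the infected animals are largely those without antibodies. Increasing the inoculum tenfold from 10⁵ pfu leaves b very small. It also tends to increase alveolitis in vaccinees and controls, raising the background of the very outcome being scored.

With RSV B Wash 18537, b is substantial, but only near the edge of seroconversion. The product s × b is about 0.5 at 2×10⁵ particles and 0.2 at 6×10⁵, and it is small at 10⁶ and beyond. Strain and dose must therefore be chosen together, which gives the procedure.

1. For an expected k cases, vaccinate about 2k animals at the lower dose or 5k at the higher, with a margin for chance. The lower dose is the better choice.
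2. Give the vaccine as one intramuscular injection, and prepare mock-vaccinated, previously infected and formalin-inactivated RSV controls.
3. Measure antibodies at week 7, so that serostatus is known before infection.
4. Challenge intranasally with 10⁵ pfu of B Wash.
5. Collect lungs after five days for plaque assay and histology.
6. Classify the vaccinees. One reasonable analysis compares the seronegative infected, seropositive infected and seropositive protected animals separately with each control.

This calculation supplies infected cases, but enhanced disease has also been described where no virus could be cultured. The full assessment should thus score protected animals and include widely spaced doses.

For a target of about fifteen cases, assign at least thirty animals to 2×10⁵ particles and challenge them with B Wash.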